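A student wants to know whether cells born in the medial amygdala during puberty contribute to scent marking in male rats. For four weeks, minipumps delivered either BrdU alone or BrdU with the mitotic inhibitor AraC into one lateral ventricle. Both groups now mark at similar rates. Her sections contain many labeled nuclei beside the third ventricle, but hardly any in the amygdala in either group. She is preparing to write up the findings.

**1. Can she conclude that the amygdala adds few cells, or that marking does not need them?**

She can conclude neither. Ventricular BrdU and AraC act mainly on progenitors near the ventricles, probably because they are cleared before traveling far. Amygdala progenitors may have kept dividing, unlabeled and uninhibited, all month. The evidence for this is qualitative, so she should test it directly.

**2. How should she test it?**

She should put only AraC or vehicle in the pumps and inject both groups with BrdU intraperitoneally, once daily throughout treatment. General practice suggests 50–200 mg/kg, using the lowest dose that gives reliable counts without impairing growth. She then counts the amygdala and a periventricular positive control, calculating knockdown in each as 1 − (mean AraC count ÷ mean vehicle count).

**3. Which outcome would justify repeating the behavioral experiment?**

She needs knockdown in both regions. Knockdown in neither calls for checking delivery and dose. Periventricular knockdown alone means that the pump works but probably misses amygdala progenitors, so she needs a separately validated local infusion or another target.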